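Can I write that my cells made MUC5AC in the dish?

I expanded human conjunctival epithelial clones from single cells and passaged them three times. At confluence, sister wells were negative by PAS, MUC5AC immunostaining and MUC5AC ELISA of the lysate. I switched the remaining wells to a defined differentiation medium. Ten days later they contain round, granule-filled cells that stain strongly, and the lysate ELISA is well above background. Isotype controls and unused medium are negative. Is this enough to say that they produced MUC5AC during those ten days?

Best answer: Yes, that is a sound reading.

The time to doubt such staining is when a culture begins with mature goblet cells, as with outgrowths from a fresh explant. Those cultures can keep staining, and even releasing mucin, after their MUC5AC mRNA has gone, possibly by drawing on granules brought from the donor. There you would need to follow transcript, full-size protein, storage and secretion over time, with fresh cells as the baseline.

Your wells were negative by both staining and lysate ELISA before the switch. They had no detectable stock to carry forward, and the medium supplied none, so the MUC5AC that appeared was made during the ten days.

Write it up in the usual way. Count positive cells as a percentage of nuclei in randomly chosen fields, divide the ELISA result by total cell protein, and show the values before and after differentiation for each clone alongside your controls. State how many donors the clones came from. The sentence you propose needs no further assay.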